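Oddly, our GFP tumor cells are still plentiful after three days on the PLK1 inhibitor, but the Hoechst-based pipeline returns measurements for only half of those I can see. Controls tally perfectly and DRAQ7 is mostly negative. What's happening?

The pipeline is probably rejecting cells arrested in mitosis. PLK1 inhibition leaves cells rounded, with compact, bright chromosomes that fail settings tuned to interphase nuclei. Their membranes remain intact, so they keep GFP and exclude DRAQ7.

Overlay the masks on Hoechst and GFP, and compare object counts before and after filtering. The appearance of the missed cells tells you the fix:

- Bright, condensed chromatin suggests mitotic arrest. Relax the minimum size, roundness and maximum intensity limits.
- Large, lobed or multiple nuclei suggest mitotic slippage or failed cytokinesis, both plausible by day three. Raise the maximum size and group nuclei by their GFP cell body.
- Blurred nuclei suggest rounded cells sitting above the focal plane. Acquire a short z-stack and segment the projection.
- Small, dense fragments suggest apoptosis, which can precede DRAQ7 uptake. Confirm with annexin V in a spare channel and count these separately.
- No Hoechst signal in any plane is less likely, and could mean failed staining or nuclear loss. Count these cells from GFP, then fix and check with another DNA dye.

Rerun treated and control wells with the same revised settings, checking several fields by hand. If nuclear segmentation remains unreliable, segment on GFP without nuclear seeds and measure Hoechst within each cell. Keep cells with fragmented or undetectable nuclei in the total and report their fractions.

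Next time, add a 24-hour well stained for phospho-histone H3 to confirm arrest, and minimize washes, since mitotic cells detach easily. Don't use the current treated measurements, as they probably omit the cells that responded most strongly.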